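A microbiologist would naturally expect a charged sugar phosphate to stay inside the bacterium that made it. Yet engineered cells fed fluoride release most of their fluorinated product, possibly through injured membranes. Anyone testing only the pellet sees an apparently failed pathway.

A food chemist similarly expects water to help extract dry tea. With citrate-buffered acetonitrile, it lowers alkaloid signals, probably by holding the charged molecules in a layer that is never analysed. Both workers have assumed which fraction holds the target.

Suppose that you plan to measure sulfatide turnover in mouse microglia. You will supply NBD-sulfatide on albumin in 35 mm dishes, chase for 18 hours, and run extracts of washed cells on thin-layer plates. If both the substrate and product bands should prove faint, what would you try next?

This plan also judges a whole process from one fraction.

| Case | Kept | Discarded |
|---|---|---|
| Bacteria | Pellet | Broth |
| Tea | Acetonitrile | Water layer |
| Microglia | Washed cells | Chase medium |

Fibroblasts export most labeled products, and microglia also release label, so suspect that turnover is being undercounted. Faint substrate suggests a separate delivery problem, which the table cannot predict.

First, concentrate the chase medium on C18 and run it beside the cell extract, which should show where the products lie. Look for galactosylceramide, since microglia can release fatty acid without arylsulfatase A. Then try delivering the anionic sulfatide as you would DNA, mixing 5 nmol in 1.5 µL methanol with 1.5 µL FuGENE HD per dish for a six-hour load. Keep an albumin control, because the three- to fourfold gain is known only in astrocytoma cells.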